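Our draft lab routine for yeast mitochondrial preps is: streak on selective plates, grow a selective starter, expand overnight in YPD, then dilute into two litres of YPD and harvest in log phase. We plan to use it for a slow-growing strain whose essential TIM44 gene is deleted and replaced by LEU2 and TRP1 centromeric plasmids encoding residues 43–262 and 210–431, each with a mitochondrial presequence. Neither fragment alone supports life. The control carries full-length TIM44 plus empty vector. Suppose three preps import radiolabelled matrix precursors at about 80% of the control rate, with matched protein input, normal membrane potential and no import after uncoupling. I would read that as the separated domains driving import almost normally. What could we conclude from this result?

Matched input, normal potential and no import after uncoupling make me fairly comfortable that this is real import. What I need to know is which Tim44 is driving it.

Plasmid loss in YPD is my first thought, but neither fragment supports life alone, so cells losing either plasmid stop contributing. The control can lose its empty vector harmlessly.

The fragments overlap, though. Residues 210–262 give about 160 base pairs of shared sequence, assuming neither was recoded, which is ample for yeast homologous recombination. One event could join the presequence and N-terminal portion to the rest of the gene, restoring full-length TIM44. Such a cell could then discard a plasmid, so I need to know whether our routine lets it spread. The split strain grows slowly, and a recombinant dividing twice as fast would gain a thousandfold for every ten of its neighbours' doublings. The overnight and the two-litre culture give it that opportunity, with nothing demanding that either marker be kept.

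The arithmetic shows that takeover is possible, but not how soon it happens or whether selection is enough to hold it off. For that I have to rely on what has been found experimentally with this kind of strain, which is thin but pointed. One nonselective overnight can bring full-length Tim44 back, whereas cultures always selected for both plasmids can stay free of detectable full-length protein.

Reverted cells would pull import towards the control rate and pass every listed control, so the 80% doesn't establish that separated domains work almost normally. I'd start again from a verified stock and grow both strains without leucine and tryptophan at every stage. Because a recombinant might retain both markers, I'd blot each new prep for the two fragments and the full-length protein before interpreting its rate.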